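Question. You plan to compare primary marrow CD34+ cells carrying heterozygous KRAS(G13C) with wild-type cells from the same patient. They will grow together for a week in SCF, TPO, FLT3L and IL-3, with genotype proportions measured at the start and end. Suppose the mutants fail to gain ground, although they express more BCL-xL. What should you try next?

Model answer. Unequal starting numbers are no concern, since the change is measured from baseline.

However, the competitors meet in only one environment, and whichever is further from its optimum will be underrated. Similarly, an antibody against the death protein BAK can block the human version after pre-incubation on ice, but need warmth to block the mouse version.

Here the cytokines may conceal a mutant advantage. In iPSC-derived progenitors, this allele can improve survival and cycling in SCF plus FLT3L, yet reduce yield with IL-3. Laboratories' findings are mixed, and for primary marrow this is only a suspicion.

To test it, divide the sample among SCF plus FLT3L, that pair with IL-3, and the original cocktail. Combine bead counts with genotype proportions. If IL-3 is responsible, mutants should gain without it and lose that edge with it. Measure cycling and death directly, because abundant BCL-xL in survivors cannot show how many cells perished.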